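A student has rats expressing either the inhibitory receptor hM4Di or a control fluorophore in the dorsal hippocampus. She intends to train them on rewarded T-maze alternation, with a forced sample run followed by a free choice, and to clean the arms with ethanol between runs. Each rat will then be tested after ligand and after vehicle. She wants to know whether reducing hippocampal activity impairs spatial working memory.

**1. Why could her plan miss a real impairment?**

Chemogenetic inhibition is partial, and a weakened rat may still alternate by avoiding the arm that looks or feels like the one just visited. Ethanol reduces odor but leaves scratches, seams and textures.

**2. What should she add from the outset?**

She should add a rotated condition, which makes all these intramaze cues unreliable. Using a symmetrical cross maze among prominent landmarks, she blocks north and runs the sample from south. She lifts the rat out and turns the maze 90° or 180°, varying angle and direction unpredictably. She then blocks the new north arm, releases from south again, and rewards the room location opposite the sample. Rats need about twelve standard sessions and at least four drug-free rotated sessions before testing, with delay and handling matched across versions.

**3. How should she judge the outcome?**

After confirming that controls stay well above 50% with rotation, she tests the virus-by-drug interaction in each version. Calling a deficit rotation-specific also requires the three-way interaction with task.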